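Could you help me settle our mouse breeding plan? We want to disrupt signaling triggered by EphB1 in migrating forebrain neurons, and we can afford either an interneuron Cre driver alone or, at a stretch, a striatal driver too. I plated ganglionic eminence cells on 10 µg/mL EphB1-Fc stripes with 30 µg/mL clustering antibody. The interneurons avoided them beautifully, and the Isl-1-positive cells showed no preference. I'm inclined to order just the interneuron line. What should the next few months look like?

Hold the order until you have tried stripes with five times as much EphB1-Fc. Striatal neurons can detect a coating that repels interneurons yet keep moving across it, because stopping can demand more protein. You could be dropping a line you need.

1. Prepare 50 µg/mL EphB1-Fc preclustered with 80 µg/mL fluorescent anti-human IgG as your main condition. Run your present recipe alongside it. The antibody does not need to rise fivefold.
2. Make Fc-only coverslips for both conditions, matching molarity and antibody concentration.
3. Coat the stripes for 30 minutes at 37°C and overlay with laminin and poly-L-lysine. Seed about 750 cells/mm², fix two days later, and stain for Isl-1.
4. Tally positive and negative somata separately, and divide each tally by the area of the lanes it came from. Use these densities to calculate D_on/(D_on + D_off). Values above 0.5 indicate accumulation, and values below it indicate avoidance.
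5. Adopt the dose that reveals both behaviors while Fc controls stay around 0.5. I would expect the stronger coating to collect striatal cells and still repel interneurons.
6. Should the striatal cells remain uniform, stain for Src phosphorylated at tyrosine 418. A difference between cells on and off the stripes suggests detection and is a reason to try more protein.
7. Should they accumulate, distinguish arrest from attraction or adhesion by live imaging, or treat explants with 5 µg/mL soluble EphB1-Fc. Score migration by cell type, as total outgrowth can conceal the effect.
8. For supporting evidence, test whether a Src activator at 5 µM removes the accumulation. Don't rely on the inhibitor PP2 alone, which can shift both populations onto weakly coated stripes.

These concentrations have little testing behind them, and your lot or surface may need others. If your own comparison shows striatal arrest, budget for both drivers.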